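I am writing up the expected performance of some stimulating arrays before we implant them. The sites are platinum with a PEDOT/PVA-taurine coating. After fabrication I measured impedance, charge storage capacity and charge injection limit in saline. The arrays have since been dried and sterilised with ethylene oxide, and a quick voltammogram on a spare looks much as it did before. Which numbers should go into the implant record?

A coating can retain its storage capacity yet deliver less charge in a brief pulse. Drying plus ethylene oxide probably lowered your injection limit, so record a newly measured one.

Fully rehydrate aerated arrays in buffered saline and repeat your original charge-balanced biphasic pulses. Increase the current until the voltage ending the cathodic phase, minus the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area. This is your pre-implant baseline. Evidence is limited, so compare each array with its earlier value to learn your own loss.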